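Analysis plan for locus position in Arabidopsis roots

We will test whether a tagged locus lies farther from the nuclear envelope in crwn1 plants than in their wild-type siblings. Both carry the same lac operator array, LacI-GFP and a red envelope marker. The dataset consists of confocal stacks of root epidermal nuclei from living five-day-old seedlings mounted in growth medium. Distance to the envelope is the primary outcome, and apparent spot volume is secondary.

We considered whether sample preparation could conceal the locus in one genotype. That risk arises in DNA FISH on formaldehyde-fixed nuclei, where conditions suitable for wild type can eliminate a lamina mutant's signal and lighter fixation must be piloted in both. These roots were imaged alive, with neither crosslinking nor hybridization. No fixation series is needed, and the standard analysis applies.

An analyst blind to genotype will segment the envelope and GFP spots using one set of rules. For each spot, we will measure the shortest three-dimensional distance from its centre to the envelope. Because crwn1 nuclei tend to be smaller and rounder, we will also express that distance as a percentile of the distances for random points within the same nucleus.

We will compare genotypes using a mixed model, with nuclei nested within seedlings, and report effect sizes with confidence intervals. Spot volume will be analysed likewise, bearing in mind the optical resolution limit. Numbers of nuclei scored and excluded will be listed by genotype.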